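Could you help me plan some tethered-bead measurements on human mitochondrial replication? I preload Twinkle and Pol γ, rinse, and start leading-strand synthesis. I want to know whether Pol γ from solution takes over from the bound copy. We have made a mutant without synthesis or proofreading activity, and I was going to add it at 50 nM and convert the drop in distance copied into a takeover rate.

Allow for the possibility that the distance rises. An inactive polymerase may bind and stabilize a ring helicase while leaving the working enzyme in place, which could also mask some displacement. Evidence for this mechanism is indirect, so test it with Twinkle.

1. Above all, compare rinsed forks given no polymerase, 50 nM wild type and 50 nM mutant. Equal lengthening with both proteins suggests stabilization. Shorter runs with mutant than wild type suggest exchange.
2. Score uninterrupted runs apart from total distance, defining pauses as at least three seconds below one tenth of mean speed. Only shortening below the rinsed baseline supports displacement, because replacing an enzyme that has already left cannot cut its run short.
3. Estimate resolution from inactive tethers, and exclude unresolved bins from exponential fits.
4. Give the mutant to Twinkle alone. Longer unwinding supports stabilization.
5. Look for restarts when only mutant is free. These indicate that the original Pol γ stayed.

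Repeat at higher concentrations before concluding that takeover does not occur.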